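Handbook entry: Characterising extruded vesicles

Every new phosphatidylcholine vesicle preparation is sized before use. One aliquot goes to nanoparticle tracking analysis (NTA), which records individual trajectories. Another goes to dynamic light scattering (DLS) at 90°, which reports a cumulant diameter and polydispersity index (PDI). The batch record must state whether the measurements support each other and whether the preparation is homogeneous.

Most people first convert NTA to intensity weighting with a thin-shell scattering model. Avoid this, because the means generally match no better and the relative variance typically lands about 40% under PDI, overstating homogeneity.

1. Obtain number fractions pᵢ at diameters dᵢ by iterative maximum likelihood, because sizing tracks individually usually exaggerates the spread.
2. Compute m = Σpᵢdᵢ and RV = Σpᵢ(dᵢ − m)²/m² from those unconverted fractions, since reweighting can suppress the tails.
3. Record m against the cumulant diameter and RV against PDI. Assess homogeneity from both, as neither is proven to give the true width.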